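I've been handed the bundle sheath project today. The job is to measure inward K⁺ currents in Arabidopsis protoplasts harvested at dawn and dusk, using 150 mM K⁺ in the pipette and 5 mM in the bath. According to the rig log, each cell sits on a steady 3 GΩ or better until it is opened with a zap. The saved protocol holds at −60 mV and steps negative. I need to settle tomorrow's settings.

Is the negative hold a risk? It would be if these protoplasts went whole-cell ahead of the gigaseal. Then inward current often swells until the cell is gone, and I would let them settle at 0 mV and rest there between pulses.

But the log shows a stable gigaseal first, with entry only on the zap, so that concern doesn't apply. I'll keep −60 mV, confirm each seal before opening the cell, and run the saved steps for both harvests with routine checks of access and baseline.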